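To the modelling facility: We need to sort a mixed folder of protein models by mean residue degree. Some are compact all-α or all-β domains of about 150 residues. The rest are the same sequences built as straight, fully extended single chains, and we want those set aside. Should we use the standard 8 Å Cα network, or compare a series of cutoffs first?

Sorting by a thresholded average can go wrong when the threshold gives both groups similar contacts. That is probably why all-α and all-β proteins overlap at 8 Å, although degree and clustering separate them in a narrow window near 5.5 Å. But it requires both groups to have additional neighbours within reach.

Your straight chains have none. Residues three apart lie about 10 Å from each other, and nothing folds back, so no residue can have more than four links. Compact domains of either class average roughly twice that or more.

Go ahead at 8 Å, with no cutoff comparison. Keep sequence neighbours, calculate mean degree as twice the number of links divided by the number of residues, and set aside every model scoring four or less.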